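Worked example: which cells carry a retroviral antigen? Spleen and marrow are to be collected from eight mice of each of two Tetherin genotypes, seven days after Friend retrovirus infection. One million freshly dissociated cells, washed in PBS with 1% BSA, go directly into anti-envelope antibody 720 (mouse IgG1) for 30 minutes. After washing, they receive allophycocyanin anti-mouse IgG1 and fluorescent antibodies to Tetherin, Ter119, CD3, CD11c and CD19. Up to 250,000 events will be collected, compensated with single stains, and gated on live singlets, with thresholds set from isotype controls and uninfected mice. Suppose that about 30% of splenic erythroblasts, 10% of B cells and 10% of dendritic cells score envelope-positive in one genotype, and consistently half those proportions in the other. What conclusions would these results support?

Erythroblasts are the most frequently envelope-positive of these splenic populations, at three times the rate of B cells or dendritic cells, and one Tetherin genotype has about half the frequency in each.

With no Fc block, antibody binding to Fc receptors is worth considering. However, monomeric mouse IgG1 binds them weakly, and the isotype and uninfected controls already build that background into the thresholds. Erythroblasts also essentially lack Fcγ receptors, yet show the highest frequency and the same twofold difference. Consistency across eight mice per group therefore supports better control of infection in one genotype at day seven, with no evident shift in which of these cell types carry antigen.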